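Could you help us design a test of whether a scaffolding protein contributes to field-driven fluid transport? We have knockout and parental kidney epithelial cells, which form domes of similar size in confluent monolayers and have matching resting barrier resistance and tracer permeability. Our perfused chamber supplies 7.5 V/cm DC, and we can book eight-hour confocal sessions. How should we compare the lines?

One would ordinarily fear that the knockout is simply leakier, but your barrier measurements answer that. There remains the difficulty that a single stimulus can change your readout by two routes, moving fluid and moving tissue. A mutation that affects either route will alter the net result, and volume alone can't say which.

At this field, kidney monolayers migrate collectively and their domes deflate, probably as the rims give out. A knockout that merely migrates poorly could inflate while the parent shrinks, and you would credit your protein with setting the direction of pumping.

Stopping migration is itself enough to turn deflation into inflation, so compare the lines with both at a standstill. Titrate LY294002, a PI3K inhibitor, separately on flat sheets of each. Expect stalling near 25 µM and reversed travel near 50 µM. Remove any silicone stencils, preincubate for an hour and maintain the dose. For each line, run field and sham with and without drug, allowing one hour of baseline, four of stimulation and three of recovery. Apply one sham-derived limit on local speed, blind to volume, and compare qualifying domes with their own treated shams. Because the drug might affect transport, ask whether each line fills, and avoid claims about exact rates.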